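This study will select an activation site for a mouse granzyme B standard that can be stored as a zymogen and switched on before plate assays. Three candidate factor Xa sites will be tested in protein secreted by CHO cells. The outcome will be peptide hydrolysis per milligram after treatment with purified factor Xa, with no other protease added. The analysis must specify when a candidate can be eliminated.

Most people would put each candidate straight after the signal peptide and eliminate the slowest. That risks blaming a site for its scaffold. Trypsin made in HEK293T cells with a prostate-specific antigen site is more active after activation when trypsinogen's acidic propeptide remains upstream. Granzyme B appears to benefit too, although tag placement and incubation time could contribute. Whether this extends to factor Xa sites or CHO cells is unknown, so we will test every candidate in two forms.

The primary form will contain signal peptide, acidic segment, candidate site and mature enzyme, with cleavage exposing the N-terminal isoleucine. Its partner will omit the segment. Both will carry the same C-terminal tag, and secretion will be compared by blot. Equal amounts will be sampled at matched times over 24 hours for cleavage and Vmax, with and without factor Xa.

The segment permits activation by enterokinase, which is acceptable for this standard. We will eliminate a candidate only after both forms fail and we have checked the site and activator using a free peptide.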